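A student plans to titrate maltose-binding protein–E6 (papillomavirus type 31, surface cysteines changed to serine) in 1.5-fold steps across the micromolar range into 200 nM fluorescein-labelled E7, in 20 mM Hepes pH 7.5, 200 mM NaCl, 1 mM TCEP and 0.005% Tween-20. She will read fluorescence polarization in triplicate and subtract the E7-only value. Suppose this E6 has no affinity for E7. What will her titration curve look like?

With E6 binding excluded, something else would have to slow the label's rotation or distort its light. The maltose-binding protein tag could bind E7 or fluorescein, but its size matters only if it does. That would require an affinity of roughly hundreds of micromolar or tighter, which is unlikely for this soluble carrier, especially with 200 mM NaCl screening weak electrostatic attraction.

The added protein also raises viscosity and could scatter light. Even 50 µM fusion is only about 3 mg/ml, giving roughly a 1% viscosity increase and around one millipolarization unit. Scatter from clarified protein should be small beside 200 nM fluorescein.

The remaining ingredients mostly protect the baseline. The serine substitutions and TCEP suppress disulfide-linked aggregates and E6–E7 crosslinks, and 1 mM TCEP should not appreciably strip structural zinc. Hepes holds fluorescein in its bright form, while Tween limits adsorption to the wells. With matched stock buffer, these stay constant across the series and subtract out.

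She should see an essentially flat line around zero, with a few millipolarization units of noise and perhaps a slight upward drift at the highest concentrations, but no saturating binding curve.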